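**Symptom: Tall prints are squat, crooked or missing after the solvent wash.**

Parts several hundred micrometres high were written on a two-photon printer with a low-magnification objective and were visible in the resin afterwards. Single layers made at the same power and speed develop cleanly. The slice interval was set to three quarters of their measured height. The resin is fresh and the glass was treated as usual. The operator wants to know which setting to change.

The telling detail is that the slice interval came from the height of a single layer. That height can exceed the usable interval about fivefold, probably because a layer's upper and lower fringes are too lightly cured to hold a stack together. Since lone layers survive this exposure, reduce the interval first.

**Remedy:** Write blocks as tall as the part, with intervals running from the present value to below a tenth of it. Repeat at a few powers and speeds, leaving hatching and glass treatment unchanged. Wash normally, view from the side, and divide each height by its design value. Use the widest interval that consistently gives undistorted blocks with a ratio near one. Intact but oversized blocks suggest overcuring. Confirm by imaging a real part before and after washing.

**Avoid:** Do not keep the wide interval and compensate with more power or a slower scan. You may gain height without gaining integrity. If finer slicing takes too long, increase scan speed as far as survival allows.

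**Scope:** The fivefold estimate has a narrow basis. Check each combination of resin, developer and objective with blocks.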